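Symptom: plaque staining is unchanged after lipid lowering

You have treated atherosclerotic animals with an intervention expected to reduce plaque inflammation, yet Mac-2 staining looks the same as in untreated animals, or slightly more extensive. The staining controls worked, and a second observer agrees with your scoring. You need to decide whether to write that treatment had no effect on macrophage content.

**Possible cause:** Treated plaques may hold fewer macrophages, with a higher percentage expressing Mac-2. That percentage declines as disease progresses, while statins or cholesterol withdrawal push it up. Rescoring cannot correct this.

**Remedy:** Remeasure the total on reserve slides using CD68, or RAM11 for rabbits, adding Mac-2 and a nuclear dye. Separately report each animal's Mac-2-positive macrophages divided by all its macrophages. A lower total with a higher fraction indicates a masked reduction.

**If no tissue remains:** Present the finding as Mac-2-positive area and say that overall macrophage content is unknown.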